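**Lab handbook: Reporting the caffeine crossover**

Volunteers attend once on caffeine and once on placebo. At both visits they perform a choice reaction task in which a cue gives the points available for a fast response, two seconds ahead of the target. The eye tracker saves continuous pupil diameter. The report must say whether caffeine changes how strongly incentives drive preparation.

1. Extract cleaned samples from −700 to +300 ms around the target, because preparation appears late. Stop at +200 ms if a light reflex is possible.
2. Fit diameter = a + b × time to each volunteer's condition averages and keep b, the dilation rate. Diameter lags effort, so its mean against a pre-cue baseline may show no incentive effect for caffeine to alter.
3. Compare high-minus-low differences in b between visits, since this isolates the change in incentive response.
4. Repeat with slightly shifted limits and check that the direction holds, because this window is provisional.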